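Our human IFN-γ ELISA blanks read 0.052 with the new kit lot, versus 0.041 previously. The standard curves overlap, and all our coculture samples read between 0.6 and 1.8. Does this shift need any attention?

No, a shift of 0.011 is ordinary variation between lots, and your curves overlap with samples far above background. Carry on with each plate's own blanks and standards as usual.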